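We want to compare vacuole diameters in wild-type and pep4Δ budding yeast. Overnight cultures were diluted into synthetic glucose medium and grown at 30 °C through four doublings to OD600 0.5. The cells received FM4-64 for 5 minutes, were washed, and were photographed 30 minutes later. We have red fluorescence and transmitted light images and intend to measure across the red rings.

The dye passes from the cell surface through endosomes, so it outlines vacuoles when chase time ≥ delivery time. In early stationary phase, meeting that condition means allowing about 3 hours for wild type and establishing a separate chase for the slower pep4Δ cells. These cultures, however, had doubled four times and reached only OD600 0.5, which places them in log phase. Delivery then takes about 30 minutes, so the usual chase meets the condition. Match the rings to the vacuoles in transmitted light as usual, and measure their diameters.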